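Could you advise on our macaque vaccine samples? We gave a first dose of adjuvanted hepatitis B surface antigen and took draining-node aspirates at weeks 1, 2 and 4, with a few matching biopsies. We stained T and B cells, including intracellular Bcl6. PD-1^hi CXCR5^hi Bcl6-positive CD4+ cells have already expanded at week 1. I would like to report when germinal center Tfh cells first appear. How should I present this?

Hold off on naming week 1. In mouse influenza, cells enter that gate before germinal centers (GCs) form, carrying about as much Bcl6 as intermediate PD-1+ CXCR5+ cells. The same gate becomes far brighter once GCs mature, a change that a positive/negative cutoff misses. Evidence across labs is mixed and macaques may differ, so test the pattern in your samples.

First, count GC B cells at each visit and look for Bcl6+ Ki-67+ IgD-negative areas in the biopsies. Use an antigen probe if possible, since macaques often have unrelated GCs.

Next, draw identical CXCR5-negative, intermediate and high gates on antigen-experienced CD4+ cells at every visit, restricting them to vaccine-specific cells where you can. Export Bcl6 mean fluorescence intensities and compute (high − naive) / (intermediate − naive). Show the raw intensities too, as the intermediate reference can shift.

Report the first visit at which GCs exist and this ratio clearly exceeds 1, and check that those cells track GC B cells afterward. If week 1 gives roughly 1 without GCs, describe those cells as early PD-1^hi CXCR5^hi cells.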